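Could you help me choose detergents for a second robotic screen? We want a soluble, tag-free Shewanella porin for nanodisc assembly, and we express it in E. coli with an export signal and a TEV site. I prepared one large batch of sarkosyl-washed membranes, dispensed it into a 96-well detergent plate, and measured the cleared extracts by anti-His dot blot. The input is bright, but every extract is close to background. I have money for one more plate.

Give half of the next plate to untreated total membranes, and test each detergent on both those and the sarkosyl-washed material. Sarkosyl can make a porin expressed in E. coli resistant to later extraction. Every well in your first screen inherited that treatment, so new detergents could fail just as uniformly on a properly folded protein.

Use one membrane batch for both halves, and include 1% SB3-14 and 5% Elugent. Extract overnight at 4 °C, transfer to suitable tubes, and spin at 100,000 × g for an hour. Blot matching proportions of all supernatants and pellets, plus the sarkosyl wash.

Next, add TEV to each promising extract and follow cleavage on a gel blot. A bright dot is not enough, because SB3-14 can extract well yet stop the protease. Elugent is a sensible first candidate for both jobs.

If the untreated half performs better, scale it up and remove inner membrane contaminants by nickel chromatography and gel filtration. How often porins behave this way is unknown, so retain the wash if it gives good recovery.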